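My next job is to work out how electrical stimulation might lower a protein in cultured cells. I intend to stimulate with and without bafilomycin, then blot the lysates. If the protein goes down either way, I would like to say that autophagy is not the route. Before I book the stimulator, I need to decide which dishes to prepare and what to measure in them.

My argument needs a block that works while current is flowing, and a pilot in resting cells cannot show me that. In SH-SY5Y cells, stimulation can take bafilomycin-elevated LC3-II back to roughly vehicle level. It probably weakens the block. I have to find out whether my own cells, with my construct, show the same drop.

So I need vehicle and bafilomycin, each with stimulation and with a sham handled the same way. I'll leave the drug on for six hours, stimulate for the final two, and lyse everything as stimulation stops. Then I'll blot for LC3-II and calculate drug minus vehicle separately for sham and stimulated dishes.

Without a clear sham rise, I'll need to fix the drug or assay. A clearly smaller rise under stimulation leaves the block unverified. I would then exclude cell damage and try another dose, then another blocker, retesting each because either could fail.

I'll count continued protein loss against autophagy only if the rise is clear and at least as big under stimulation.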